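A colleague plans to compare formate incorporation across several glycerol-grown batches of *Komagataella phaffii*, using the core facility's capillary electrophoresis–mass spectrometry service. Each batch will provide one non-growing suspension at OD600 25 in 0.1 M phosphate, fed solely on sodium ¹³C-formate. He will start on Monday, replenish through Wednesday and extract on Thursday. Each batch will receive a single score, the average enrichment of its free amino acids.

The most important change is to extract on Tuesday. In such suspensions, free-metabolite labelling passes through a maximum and is weaker after three days than after one, even when formate is replenished. Thursday's scores would undersell incorporation on any instrument, and a single endpoint per batch would give no sign of it.

The averaging also needs attention. Methionine remains labelled as other pools fade, so it props up the score. He should list serine, glycine and aspartate individually, and use those three to assess any future proposal for a longer run against a 24-hour sample.

For the revised run, he should give each batch 30 mM labelled formate and pair it with an unlabelled control. At 7, 17 and 22 hours, he should assay the supernatant and make up the shortfall to 30 mM. That timetable does the job, although its merits relative to others are unknown. The facility's separation method can stay as it is.

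I recommend proceeding, with every batch quenched 24 hours after its Monday start.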